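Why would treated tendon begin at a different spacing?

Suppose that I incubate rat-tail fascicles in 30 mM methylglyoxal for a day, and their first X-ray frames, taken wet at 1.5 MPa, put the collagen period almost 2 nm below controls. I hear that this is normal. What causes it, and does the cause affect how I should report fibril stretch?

Methylglyoxal does shorten the period by that much under those conditions, but the mechanism remains unresolved. You can report your results properly without it. A smaller starting period, D₀, raises (D − D₀)/D₀ at any given D, so strain mixes up beginning shorter with ending longer. Your gap would rival the 2–3 nm that untreated periods gain before yield. Compare and state both groups' D₀ before normalising, then show absolute D next to strain and stress. Base any claim of a longer period on absolute D.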